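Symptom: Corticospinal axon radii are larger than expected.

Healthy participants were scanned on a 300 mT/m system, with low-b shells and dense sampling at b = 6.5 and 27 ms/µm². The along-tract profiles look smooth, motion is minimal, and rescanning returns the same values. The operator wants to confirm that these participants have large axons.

Possible cause: Nonaxonal signal recurs in every scan, so rescanning cannot exclude it. Thick glial processes are a plausible, though unconfirmed, source.

Test: Compare spherical-mean (SM) and spherical-variance (SV) radii, which the single-cylinder model requires to be equal.

1. Fit sixth-order harmonics under a Rician likelihood. Normalize the order-0 and order-2 norms by unweighted signal to get SM and SV.
2. Exclude crossings, where SV collapses, and average segments to an SNR near 100.
3. Form y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3), fitting D∥ from the low shells.
4. For each, find r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), where κ = 7γ²G²δ/(48D₀) and D₀ ≈ 2.5 µm²/ms.
5. Look for paired offsets. Lin's concordance between estimators should approach that between scans.
6. See whether simulated noise, dispersion or plausible diffusivities explain any gap. D∥ matters more than D₀, but never force agreement with an unrealistic value.

Action: If the gap persists, describe both as effective MR radii without claiming large axons. Do not adopt SV as the clean value. Somas cancel from it, but glial processes raise both radii, usually SM further.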